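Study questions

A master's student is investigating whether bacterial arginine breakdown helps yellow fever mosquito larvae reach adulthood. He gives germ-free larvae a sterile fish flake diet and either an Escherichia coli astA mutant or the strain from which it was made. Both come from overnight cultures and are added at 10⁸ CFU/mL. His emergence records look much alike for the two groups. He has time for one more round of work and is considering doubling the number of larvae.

Question 1. Would more larvae settle the matter?

They would not. A dense inoculum probably brings ready-made metabolites that compensate for a missing pathway, whatever the sample size. This masking is documented only for fatty acid degradation, so he must test whether it applies to arginine.

Question 2. What should he do instead?

He should compare both strains at about 10³ and 10⁸ CFU/mL together, because a sparse inoculum must grow from the diet. If the parent fails at 10³, he should titrate up to the lowest reliable dose. He needs washed cells, plated dose checks, equal food and uninoculated controls. He should score individually housed larvae daily for 14 days in five independent replicates, and count bacteria in the water over time and in fourth instars.

Question 3. How should he interpret the outcome?

He should fit the binomial model adult ~ strain * dose + (1 | replicate) and make corrected comparisons within doses. A loss confined to the low dose, with normal counts, indicates a masked metabolic contribution, which complementation should confirm. Reduced counts may just mean poor growth or colonisation. The pathway is dispensable, for that dose and diet, only if the low-dose interval excludes a meaningful loss.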